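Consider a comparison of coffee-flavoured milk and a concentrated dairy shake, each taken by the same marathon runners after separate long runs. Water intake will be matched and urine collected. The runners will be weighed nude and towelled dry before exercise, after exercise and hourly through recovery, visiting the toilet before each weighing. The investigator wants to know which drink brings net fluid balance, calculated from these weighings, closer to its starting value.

Milk drinks are partly malabsorbed after prolonged running and can cause diarrhoea, which matters when retention is calculated from intake and urine, because stool water then counts as retained. Here the outcome comes from body mass. Any stool passed has already lowered the scale reading, and subtracting it again would count it twice. Calculate net fluid balance as current mass minus pre-exercise mass, taking one kilogram as about one litre. Compare the drinks within each runner at each hour, and rank them on those values without a stool correction.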